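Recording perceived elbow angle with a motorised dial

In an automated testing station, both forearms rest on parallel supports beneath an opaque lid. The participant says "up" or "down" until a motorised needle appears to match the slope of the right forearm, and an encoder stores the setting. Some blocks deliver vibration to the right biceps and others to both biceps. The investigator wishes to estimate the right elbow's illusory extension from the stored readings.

The felt position of one forearm depends partly on signals from the other when the two are aligned. A hands-free dial does not remove this dependence. Expect bilateral blocks to show about a fifth less extension, some 2–3°, so pooling blocks underestimates the one-arm illusion. Analyse them separately. To minimise the influence, swing the left forearm about 90° outward without changing its elevation. Because these sizes rest on limited evidence, calculate the one-arm minus two-arm illusion in each posture on your own apparatus. The difference should nearly vanish after rotation.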